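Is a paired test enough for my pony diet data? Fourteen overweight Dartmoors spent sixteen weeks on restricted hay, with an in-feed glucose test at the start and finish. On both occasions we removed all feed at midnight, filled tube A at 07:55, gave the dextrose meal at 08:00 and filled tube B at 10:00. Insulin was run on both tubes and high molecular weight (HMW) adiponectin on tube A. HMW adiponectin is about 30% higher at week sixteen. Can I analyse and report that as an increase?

Yes, an ordinary paired analysis suits these data.

With an increase of that size, the thing to check is which tube was assayed. A dextrose meal can lift HMW adiponectin by roughly 20–50% within two hours, so a resting sample at enrolment and a post-test sample at follow-up can imitate a successful diet. Your adiponectin came from tube A both times, before any dextrose and after the same overnight feed withdrawal. The test meal cannot have contributed, and you have nothing to correct or repeat.

Subtract each pony's starting concentration from its week-sixteen concentration. Run a Wilcoxon signed-rank test on the fourteen differences, or a paired t-test if they look reasonably normal. Report the typical change with a confidence interval, and plot a line for each pony so readers can see how consistent it was.

If the analysis supports it, say that resting HMW adiponectin increased over the diet period. As in any before-and-after design, attributing the change to the diet itself would be easier with a control group.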